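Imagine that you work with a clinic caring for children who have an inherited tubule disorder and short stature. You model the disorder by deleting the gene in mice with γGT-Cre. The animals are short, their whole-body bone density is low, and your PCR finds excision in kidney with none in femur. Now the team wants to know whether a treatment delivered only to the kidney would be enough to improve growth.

Your answer depends on where the growth defect starts, and a femur can only tell you about itself. Remember your embryology. Limb bones come from lateral plate, vertebrae from somites, and the cord from neural tube. γGT-Cre can leave long bone untouched and still recombine in the spine. If your mice are short because their vertebrae formed badly, you could spend years treating the wrong organ.

So dissect the spine separately from several animals and test it for excision. Watch for curly tails from birth. X-ray mutants and controls, even the healthy-looking ones, and count wedges and fusions.

Suppose you get a spinal band. Body length and whole-body density are now suspect, so turn to the unrecombined limbs and to mineral and hormone levels. Find the spinal cells with a reporter and ask whether they use your gene. Then see whether a different tubule driver reproduces the growth defect at comparable renal dysfunction.

Our knowledge here comes from just one gene, and both organs may contribute. Make these checks before you advise the clinic.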